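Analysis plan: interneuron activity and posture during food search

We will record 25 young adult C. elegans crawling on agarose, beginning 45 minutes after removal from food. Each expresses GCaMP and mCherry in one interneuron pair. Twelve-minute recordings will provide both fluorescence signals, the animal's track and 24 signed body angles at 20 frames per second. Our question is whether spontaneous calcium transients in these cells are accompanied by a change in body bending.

The usual first move is to correlate calcium with summed absolute angles. That could yield a false null, because stronger undulation tends to accompany weaker turning. Our primary outcomes will therefore measure each separately.

We will derive principal components from pooled wild-type postures spanning runs and turns. Each frame's reconstruction from the first two defines undulation, and its entire residual defines turning. Each mode's amplitude is the sum of its absolute angles. Total bending will come from the original angles.

Using forward movement only, we will average these measures around calcium peaks, whatever the overall correlations. Peak and baseline windows will start at 1.5 seconds, adjusted to transient duration. Animals will be the replicates, with time-shifted traces and mCherry as controls.

Beforehand, we will verify that four components capture about 85% of variance or more, that wave frequency follows speed, and that large residuals reflect curved paths rather than faulty midlines.

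Opposing responses will be reported as one shift in bending type, without a causal claim. A null conclusion requires both modes to be flat.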